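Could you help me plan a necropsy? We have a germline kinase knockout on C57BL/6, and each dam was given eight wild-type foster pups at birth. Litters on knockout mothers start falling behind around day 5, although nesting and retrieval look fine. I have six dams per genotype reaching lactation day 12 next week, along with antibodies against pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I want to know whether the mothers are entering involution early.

The five mammary pairs develop under different signals and need not regress together. A dam can have badly involuted thoracic #3 glands while her inguinal #4 glands, the ones usually collected, show normal involution markers. Your pups feed from both, so make both primary samples.

1. Before day 12, log pup deaths and which teats are in use. At necropsy, expose and photograph all five pairs before cutting any out.

2. Remove and weigh #3 and #4 from all twelve dams. This matters more than anything else in the plan. Add any odd-looking gland and its counterpart from a control. Keep small or unsuckled glands, and never combine or swap positions.

3. Fix the left glands and snap-freeze the right in both genotypes. Where the sides look unequal, split each gland between fixative and freezer. Before freezing, clear muscle from #3 and cut the lymph node out of #4.

4. Use all four antibodies at both positions, and measure alveolar abundance and nuclei per area.

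5. Compare knockout with control within each position, counting each dam once. Before calling an effect regional, calculate #3 minus #4 for each dam and test whether that difference depends on genotype.

Call it involution where alveoli are lost, pSTAT3 and cleaved caspase-3 are up, and pSTAT5 is down. Bright β-casein does not show that enough milk reaches the pups.

If #3 has regressed, consult your log, because an abandoned gland involutes by itself and pup loss can be cause or consequence. Then examine #3 in virgin and late-pregnant knockouts to see whether it ever developed properly. If both positions are normal, turn to milk composition, ejection and a closer look at nursing.

Evidence for this regional difference is limited and its mechanism is unknown, so let your paired samples show which position, if either, is affected.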